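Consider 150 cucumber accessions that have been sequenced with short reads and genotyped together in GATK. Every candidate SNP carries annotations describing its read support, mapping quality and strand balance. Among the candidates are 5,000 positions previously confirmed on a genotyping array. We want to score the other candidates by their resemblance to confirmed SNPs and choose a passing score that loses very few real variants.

Annotations come from reads, so some fraction f of genuine markers will look like artifacts. Recalibration at sensitivity s can reject only 1 − s of truth sites. Whenever f exceeds 1 − s, the cutoff must therefore admit bad-looking sites, along with false SNPs resembling them. At 99.9%, just five of 5,000 markers may fail. Training on bad markers also raises artifacts' scores.

Hence, shrink f first. Remove markers whose records in this callset have QD < 2, FS > 60, MQ < 40 or SOR > 3, then recalibrate the raw calls with the survivors as both training and truth.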